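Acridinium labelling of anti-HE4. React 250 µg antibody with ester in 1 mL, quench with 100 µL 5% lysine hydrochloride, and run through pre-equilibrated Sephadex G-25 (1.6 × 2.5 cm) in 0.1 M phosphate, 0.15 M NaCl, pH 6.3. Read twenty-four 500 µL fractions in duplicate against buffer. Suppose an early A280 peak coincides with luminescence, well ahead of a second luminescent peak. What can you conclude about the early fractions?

The early fractions contain acridinium-labelled antibody, separated from free label, and are the ones to pool.

IgG, at about 150 kDa, is excluded from G-25 and emerges at the void volume, roughly a third of this 5 mL bed. Hydrolysed ester and the lysine adduct are small enough to enter the beads, so they elute later and account for the second luminescent peak. Luminescence travelling with the protein, well ahead of that peak, therefore indicates label attached to antibody.

With no carrier protein in the buffer, some antibody could stick to the column and tubes. However, 250 µg in a millilitre or two is roughly 0.1–0.25 mg/mL, at which such losses are usually modest, and the A280 peak itself shows that a measurable amount came through. Adsorption would reduce the yield without changing the identity of either peak.

Pool the fractions in which A280 and luminescence coincide, stopping before the second peak begins to rise, and store the conjugate cold and protected from light.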